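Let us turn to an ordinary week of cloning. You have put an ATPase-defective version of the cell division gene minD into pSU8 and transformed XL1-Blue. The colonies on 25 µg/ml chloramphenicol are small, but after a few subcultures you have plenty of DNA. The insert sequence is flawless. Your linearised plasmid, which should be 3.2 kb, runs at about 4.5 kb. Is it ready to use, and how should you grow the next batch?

Hold on to that tube, because your sequencing never examined the backbone. This host carries IS10, which is 1.3 kb long. In burdened cells, even ordinary chloramphenicol doses can select for its insertion just before cat, probably by rewarding higher resistance. Size backbone and insert separately, then sequence across the cat promoter. If IS10 is there, begin again with unaffected DNA and about 10 µg/ml in plates and broth, checking that untransformed cells cannot grow. Gentler selection lowers the risk, but the evidence is slim, so keep running that digest.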